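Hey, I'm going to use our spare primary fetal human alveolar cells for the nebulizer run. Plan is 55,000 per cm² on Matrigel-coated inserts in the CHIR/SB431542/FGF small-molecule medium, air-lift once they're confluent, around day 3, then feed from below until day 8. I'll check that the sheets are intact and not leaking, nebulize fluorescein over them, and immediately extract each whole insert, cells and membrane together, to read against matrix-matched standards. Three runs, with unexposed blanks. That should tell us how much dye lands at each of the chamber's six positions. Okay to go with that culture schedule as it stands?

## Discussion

What is being measured is the amount of fluorescein landing at each position, so the cells only need to provide a reasonably consistent collecting surface. I should judge the schedule against that.

My first thought is that fetal alveolar cells in CHIR, SB431542 and FGF may remain immature, or shift identity after moving onto inserts and meeting air. Five days at the interface might not produce anything like adult alveolar epithelium. That would matter for surfactant biology, uptake or toxicity, but droplet delivery is governed mainly by the aerosol, chamber and insert geometry. I would not expect differentiation state to change it appreciably.

Could the sheet fail to close, or deteriorate after air-lift? Primary cells vary, and 55,000 per cm² may not reach confluence on exactly day 3. But the lift is tied to confluence, and integrity is checked before exposure, so a patchy or flooded insert would be caught before it contributed a misleading number.

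Then there is dye recovery. Fluorescein could pass between cells or be retained in the Matrigel or membrane. Immediate extraction across a sheet already shown not to leak leaves little time for loss into the basal compartment, and taking cells and membrane together makes its location within the insert largely irrelevant. Its fluorescence depends on pH and the surrounding material, which the matrix-matched standards address, while unexposed blanks account for background from cells and coating.

Finally, total nebulizer output may vary between runs. Three runs should give a reasonable first map of the six positions and its repeatability, even if very small differences remain unresolved.

I see nothing in the culture schedule that is likely to undermine this deposition measurement, and I am quite confident it can go ahead as planned.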